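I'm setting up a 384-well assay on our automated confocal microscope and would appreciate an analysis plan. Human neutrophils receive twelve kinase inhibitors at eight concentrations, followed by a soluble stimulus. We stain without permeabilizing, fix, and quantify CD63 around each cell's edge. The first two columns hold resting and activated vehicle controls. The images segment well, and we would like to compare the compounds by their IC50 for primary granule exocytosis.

CD63 at the cell surface comes from both primary granules and other vesicles, whichever instrument detects it. Blocking some pathways can leave about half the signal after myeloperoxidase (MPO) secretion has ceased, while blocking others suppresses both together. Your imaging curves could therefore plateau misleadingly and misorder the compounds. Support for this is sparse, so test it across your panel.

1. Pair stimulated and resting wells at every compound concentration. Kinase disruption can dim resting CD63, and vehicle columns cannot reveal that.
2. Pilot MPO detection at your cell density, allowing for a rise of only twofold.
3. Before staining, chill, spin and collect the medium for MPO ELISA. Include a viability dye and discard toxic concentrations, where MPO leaks out.
4. Compute each readout's percent inhibition as 100 × [1 − (compound activated − compound resting) / (vehicle activated − vehicle resting)].
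5. Fit IC50 and maximal inhibition from MPO in three or more independent experiments, showing the imaging curves alongside.

Imaging alone will do once it demonstrably tracks cargo for these compounds and this stimulus.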